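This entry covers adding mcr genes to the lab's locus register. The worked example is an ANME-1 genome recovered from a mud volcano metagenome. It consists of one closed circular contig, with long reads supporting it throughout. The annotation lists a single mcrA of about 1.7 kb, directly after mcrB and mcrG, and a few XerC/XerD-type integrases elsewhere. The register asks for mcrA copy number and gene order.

Start by reading the count and order from the annotation, which is appropriate here.

1. Note the length and location of mcrA. Undercounting is a concern when a lone copy of about 1.4 kb is listed and mcrBG lies near a contig end, where an uncalled remnant could hide. This chromosome is closed and its operon is whole.
2. Enter one full-length mcrA, in the order mcrBGA, because integrases elsewhere do not by themselves imply another copy.
3. Save the coordinates so that others can retrieve the locus.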